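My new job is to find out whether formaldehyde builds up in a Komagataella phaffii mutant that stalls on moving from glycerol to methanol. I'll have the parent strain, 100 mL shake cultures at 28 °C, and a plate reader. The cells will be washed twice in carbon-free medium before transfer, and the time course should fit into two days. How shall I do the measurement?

Leftover glycerol repressing the methanol genes would be the obvious worry, but two washes should deal with it.

I still have to choose what to sample. Broth is easiest, but it lies outside the place I'm asking about. A small molecule's level out there reflects how readily cells let it go as well as how much they hold, and a mutation could alter either.

If this yeast is unusually leaky, broth would make it look overloaded, and I'd wrongly blame detoxification.

I know that a lagging Methylobacterium extorquens mutant can shed severalfold more formaldehyde than its parent and still be viable, with normal levels inside. I don't know that yeast does so, which means measuring both pools. I'll inoculate densely, trying OD600 0.2 first, and take 5 mL every two to three hours, plus a little for colony counts. I'll keep the supernatant, bead-beat the drained pellet, run Purpald on the lysate, and normalise to cell volume from microscopy. Since this is a bacterial recipe, I'll start with a pilot to check breakage after five one-minute rounds, spike recovery, and a parent signal clearly above blank.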